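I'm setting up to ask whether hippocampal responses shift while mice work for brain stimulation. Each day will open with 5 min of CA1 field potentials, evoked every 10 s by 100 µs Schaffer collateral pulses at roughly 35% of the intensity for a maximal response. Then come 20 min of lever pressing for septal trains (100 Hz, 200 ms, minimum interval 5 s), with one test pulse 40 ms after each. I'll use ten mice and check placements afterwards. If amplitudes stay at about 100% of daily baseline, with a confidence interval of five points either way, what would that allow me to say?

Your test pulses come every 10 s at baseline but as often as every 5 s during lever pressing, so the rate can double just when reward begins. Could that facilitate the synapse by itself? Paired-pulse facilitation at Schaffer collaterals fades within a few hundred milliseconds, and the longer-lasting augmentation and potentiation need bursts or trains in that pathway. Single submaximal pulses at 0.1 to 0.2 Hz should give very similar responses. To mislead you here, facilitation would also have to cancel a real depression almost exactly, and it should be too small to hide one of any consequence.

You could therefore say that CA1 responses to Schaffer collateral stimulation, measured 40 ms after rewarding septal trains, were unchanged on average during self-stimulation, with the data excluding a mean shift larger than about 5% in either direction. That is an informative negative result, especially as stimulating at 35% of the maximal intensity should leave room for responses to rise or fall.

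Calculate the interval with the mouse as the unit, using the animals whose placements are confirmed. Because each session is normalised to its own baseline, phrase the finding as stability within sessions: "During lever pressing for septal stimulation, evoked CA1 amplitude remained at about 100% of the same day's baseline (confidence interval 95 to 105%)."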